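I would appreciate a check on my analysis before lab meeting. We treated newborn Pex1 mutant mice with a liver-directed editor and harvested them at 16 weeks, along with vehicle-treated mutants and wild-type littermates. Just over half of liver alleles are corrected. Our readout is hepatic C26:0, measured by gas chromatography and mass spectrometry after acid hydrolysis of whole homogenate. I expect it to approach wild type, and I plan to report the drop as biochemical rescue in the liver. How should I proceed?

Your expectation is sound, and the standard comparison will do. A C26:0 readout can mislead after liver correction when the assay measures intact C26:0-lysophosphatidylcholine, a minor species that can remain at untreated levels for months in an otherwise recovering liver. You hydrolyzed whole homogenate, so you are measuring the sum of free and esterified C26:0. That hepatic pool should approach wild type at your level of editing and your time point.

1. Check the blanks, internal standard recovery and calibration range. Express every sample on the same basis, such as per milligram of protein.

2. Plot the individual mice and confirm that vehicle-treated mutants are clearly higher than wild types. A rescue estimate becomes unstable when that gap is small.

3. Use the group means to calculate fractional rescue as (vehicle − treated) / (vehicle − wild type). Zero means no change, and one means a return to the wild-type level. Expect a result close to one.

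4. Obtain a 95% confidence interval by resampling mice within each group and recalculating the fraction. Average any repeat injections first, because the animal is your experimental unit.

5. Interpret the result directly. A large fall supports restored peroxisomal fatty acid oxidation in the liver. Little or no fall would be a real reason to suspect inadequate correction, and you should then recheck editing and examine histology and the peroxisomal membrane protein ABCD3.

On your slide, label the measurement as total hepatic C26:0 at 16 weeks, and show the editing percentages beside it. Your claim concerns the same organ and the same pool that you measured, so you can present the drop as biochemical rescue in the liver, just as you planned.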